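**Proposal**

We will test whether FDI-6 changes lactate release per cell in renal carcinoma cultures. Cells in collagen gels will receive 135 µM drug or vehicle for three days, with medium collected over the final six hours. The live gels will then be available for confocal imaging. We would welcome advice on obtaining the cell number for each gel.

**Review**

Your denominator must be measured equally well in healthy and injured cultures. Stress can strip cells of an identifying feature, and a count based on that feature then runs low. Blood analysers undercount isolated neutrophils for this reason, since handling makes them release the enzyme by which they are recognised.

The customary nuclear count would expose you to a similar error. Any lactate from uncounted cells would be credited to their neighbours, inflating release per cell.

At your dose, FDI-6 can leave around half the cells with no Hoechst-visible nucleus. The reason is unknown, a dead-cell dye may not identify them, and fragments can distort the count in the opposite direction. Please count bodies stained for 30 minutes with 2 µM calcein-AM, without requiring a nucleus. Include 4 µM ethidium homodimer-1 to tally dead cells, and use Hoechst to report absent and fragmented nuclei within bodies. Validate both arms against blinded manual counts, consulting transmitted light for dim cells.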